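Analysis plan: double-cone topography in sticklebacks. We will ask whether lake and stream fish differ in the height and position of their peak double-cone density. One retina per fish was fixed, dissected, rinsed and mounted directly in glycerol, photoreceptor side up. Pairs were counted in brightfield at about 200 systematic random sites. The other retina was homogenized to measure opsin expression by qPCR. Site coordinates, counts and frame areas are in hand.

A hasty report might call these densities underestimates simply because they come from wholemounts in an opsin project. That concern applies when the counted tissue has undergone in situ hybridization, whose harsh treatments appear to remove photoreceptors and can distort maps. Our counted retinas went from fixation and rinsing straight onto slides, and expression was measured in separate tissue.

We will therefore use the counts as recorded. We will divide pairs by frame area, smooth each map, extract peak density and position, and compare habitats with the individual fish as the replicate.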